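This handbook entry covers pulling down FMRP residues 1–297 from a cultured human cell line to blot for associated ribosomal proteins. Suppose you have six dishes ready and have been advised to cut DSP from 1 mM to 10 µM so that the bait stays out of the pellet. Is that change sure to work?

It largely preserves solubility and supports recovery of known partners. Whether it captures more than omitting DSP is unsettled.

1. Prepare 10 µM DSP in PBS, because 0.5–1 mM pellets most of this fragment in such cells.
2. Apply it to washed cells for 30 minutes at room temperature, since amines in medium would consume it.
3. Add 20 mM Tris, pH 7.5, for 15 minutes to stop the reaction.
4. Lyse all six dishes in cold 1% NP-40 buffer, spin, and immunoprecipitate from the supernatant, which now holds most of the bait.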